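The joint activity of grid cells, which track an animal's position, traces a doughnut shape. Keep only the busiest moments, and the shape is clearer in recordings than in simple simulations. Sample randomly, and the simulations win, probably because high activity marks reliable signal in recordings but noise in those models.

Similarly, a DNA strand that senses a molecule by refolding can signal well at one temperature and vanish from a screen at another, probably because its resting shape changes. In both cases, a condition held constant helps to pick the winner.

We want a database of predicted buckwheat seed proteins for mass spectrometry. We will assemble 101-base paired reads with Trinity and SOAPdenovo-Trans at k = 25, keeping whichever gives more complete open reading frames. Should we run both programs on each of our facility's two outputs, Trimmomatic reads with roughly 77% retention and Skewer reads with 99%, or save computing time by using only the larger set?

The cheaper route tests different methods under just one filtering rule, so it confounds their ability with their tolerance of that rule. Trimming selects the assembler's evidence much as sampling selects the grid cell moments. Light trimming slightly favours Trinity's completeness, but with SOAPdenovo-Trans it can halve conserved gene recovery and sharply reduce complete reading frames. We would underrate its database.

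Take the first route, since assemblers differ in the trimming they need. Have the raw reads corrected with Rcorrector, and confirm that Trimmomatic uses adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. The smaller set is the right input for SOAPdenovo-Trans. Add runs on it at k = 21 and with multiple k-mers, which can match or overtake Trinity, then choose by BUSCO completeness and intact reading frames.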